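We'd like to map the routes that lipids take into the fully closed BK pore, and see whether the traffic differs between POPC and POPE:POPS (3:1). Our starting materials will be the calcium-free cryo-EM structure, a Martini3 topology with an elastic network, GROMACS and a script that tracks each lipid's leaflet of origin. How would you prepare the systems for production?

Start by asking whether your model can get from the deposited structure to the state you mean. Springs that preserve a fold can also suppress local changes, and any route you map then belongs to the state in which the model was left.

For BK, atomistic closure usually involves narrowing, inward turning of hydrophobic side chains and loss of water. Martini3 can leave the cavity hydrated, possibly because of those springs. With ordinary solvation you might chart a few headgroup visits, miss most tail entry, and conclude that POPE:POPS restricts access to the closed pore. Drying raises occupancy steeply and can wipe out that difference. This rests on little evidence, and whether the routes change too is something you'll have to test.

Make hydration a controlled variable by preparing a wet and a dry pore in each membrane. For the dry one, remove cavity water and apply V = ½k(R − r)² to water beads within a distance R of the cavity centre. GROMACS does this with a spherical flat-bottomed restraint of negative radius, with each water's reference position at the centre. Try R = 1.1 nm, and adjust R and k until nothing outside the cavity dries. The sphere is fixed in space, so restrain the backbone at about 1 kJ/mol/nm² in both conditions and check alignment. Track headgroups and tails separately, and draw separate maps for wet and dry pores, provisionally taking the dry maps as those of the fully closed channel.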